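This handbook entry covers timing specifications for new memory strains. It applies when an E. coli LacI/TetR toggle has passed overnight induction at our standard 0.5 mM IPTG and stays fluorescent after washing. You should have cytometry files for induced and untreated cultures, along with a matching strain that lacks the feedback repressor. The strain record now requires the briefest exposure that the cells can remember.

Vary IPTG concentration and exposure time together, because the overnight dose may overstate the minimum severalfold.

1. Cross 0.5, 1.25, 2.5 and 5 mM with 15, 30 and 60 minutes and overnight, since merely doubling the dose may reveal nothing.
2. Wash twice and regrow for several doublings. Require a dark feedback-free control to exclude carryover.
3. Count switched cells, raising the dose until gains stop or growth suffers, because circuits differ.
4. Record the shortest adequate pulse with its concentration, switched fraction and time since washout, because it holds only under those conditions.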